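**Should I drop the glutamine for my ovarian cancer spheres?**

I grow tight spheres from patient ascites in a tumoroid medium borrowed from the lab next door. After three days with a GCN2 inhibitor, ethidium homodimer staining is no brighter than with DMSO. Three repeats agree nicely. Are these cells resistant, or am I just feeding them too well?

**Best answer**

Look for Y-27632 in that borrowed recipe. In colon spheres it can hide essentially all the core death from GCN2 inhibition, however often you repeat the assay. The evidence is narrow and labs' experiences differ, so check it in your ovarian cells.

If it is there, let spheres form for three days, rinse, and run DMSO and inhibitor both with and without it. Make sure withdrawal leaves them healthy and similarly sized and packed. Stain at 72 hours and measure centres and edges separately, using integrated density − (object area × mean background). If the drug exceeds its matched DMSO only without Y-27632, you had masking. Confirm apoptosis with cleaved caspase-3.

Keep your glutamine for now, as tight spheres deprive their own centres. Removing it is exploratory, since inhibition can then either protect or kill.

Also check TP53, which this death seems to need, and include a responsive wild-type spheroid. If you still see nothing, verify that your compound stops starvation from inducing ATF4.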